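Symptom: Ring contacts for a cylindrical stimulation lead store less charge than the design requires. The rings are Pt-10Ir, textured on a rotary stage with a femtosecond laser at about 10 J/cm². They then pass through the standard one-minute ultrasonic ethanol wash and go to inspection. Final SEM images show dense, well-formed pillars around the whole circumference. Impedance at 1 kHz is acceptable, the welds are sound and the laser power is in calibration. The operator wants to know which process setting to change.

The usual response is to trust the final images and retune the laser, but those images cannot show what the wash removed. One minute of sonication can snap pieces as large as 5–10 µm off this texture, lowering charge storage and capacitance while leaving convincing pillars. Impedance at 1 kHz barely registers the loss.

To confirm, image marked locations on an unwashed ring at about 1,000×, 5,000× and 20,000×. Wash it, return to those locations and measure what is missing.

To correct it, replace the bath with a CO₂-snow jet aimed at the laser spot, about 30° to the surface. Use the mildest distance and duration that clear the loose nanoparticles. Snow stabilizes the surface about as well and generally preserves more performance, although it still removes pieces up to 2–4 µm. Try spraying both during and after lasing, measuring the beam energy transmitted through the jet.

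Before release, cycle at least three rings per condition in saline alongside uncleaned controls. Among those whose surfaces stay stable, choose by charge storage and capacitance.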